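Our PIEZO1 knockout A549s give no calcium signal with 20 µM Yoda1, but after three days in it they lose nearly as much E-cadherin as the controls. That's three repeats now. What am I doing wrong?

You may well be doing nothing wrong. Three consistent repeats suggest that most of the E-cadherin loss may be independent of PIEZO1. At 20 µM, Yoda1 is around its practical solubility limit, and while a calcium trace covers minutes, three days allows plenty of time for other effects. This varies between systems, though, and Yoda1's slow effects often do disappear with PIEZO1 loss, so check before calling yours off-target. I would consider these explanations in order.

1. Yoda1 is causing off-target stress or slowing growth. E-cadherin in A549s depends on density, so fewer cells alone could explain the result. Look for crystals, count viable cells, and compare against vehicle wells at matched final confluence. A lower dose or a one to two hour daily pulse may remove the effect.

2. The vehicle or culture conditions are contributing. If your comparison is with untreated or day zero cells, add a three-day DMSO control for each line, at 0.1% or less, with identical serum and feeding. If you already have that and it retains E-cadherin, this is ruled out.

3. The knockout retains some activity. This is less likely given the flat calcium trace, provided your controls respond to Yoda1 and the knockouts respond to ATP or ionomycin. If it is a pool, single-cell imaging can reveal responders hidden in the average. Confirm the edit and test independent, validated null clones.

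The most useful next experiment is to treat both lines with vehicle and 1, 2.5, 5, 10 and 20 µM Yoda1, measuring acute calcium, then E-cadherin and cell number at 24 and 72 hours. Add SERPINE1 mRNA at 3 hours, since an early transcript can depend on PIEZO1 even when a later protein change persists. Include 5 ng/mL TGF-beta1 to show that both lines can undergo EMT, and check vimentin or N-cadherin, since E-cadherin loss alone does not establish it.

If a lower dose reduces E-cadherin only in the controls, use that dose and confirm by re-expressing PIEZO1 in the knockout. If the curves overlap throughout, including in validated null clones, report the effect as PIEZO1-independent under these conditions. You can still ask whether the channel regulates E-cadherin by comparing the two lines under stretch or on different substrate stiffnesses.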